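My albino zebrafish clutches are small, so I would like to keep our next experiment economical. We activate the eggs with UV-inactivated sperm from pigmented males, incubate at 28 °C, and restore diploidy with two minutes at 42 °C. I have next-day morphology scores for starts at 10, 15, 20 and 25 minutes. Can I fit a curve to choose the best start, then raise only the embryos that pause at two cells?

Your series skips the likeliest optimum, and no fitted curve can recover it. Heat is tolerated best during roughly two minutes when the pronuclei have just fused and prophase has yet to start. Expect this near 18 minutes, between the conventional 13 and 22. Your 15- and 20-minute groups probably hit sensitive stages on either side.

Spend your first eggs on staging. Preserve a few untreated embryos at each even minute from 10 to 30, and label DNA, α-tubulin and γ-tubulin. If fusion ends on schedule, compare starts at 13, 16, 18, 20, 22 and 24 minutes. Otherwise, shift the closely spaced points accordingly. Accumulate numbers over several split clutches, using a mesh-bottomed tube for quick transfers.

Raise clean one-cell stalls too. They can develop normally, so discarding them wastes scarce embryos. Neither the position nor the frequency of stalls measures health.

Judge each start by next-day morphology and bladder inflation at five to seven days, keeping every denominator. The expected advantage is thinly supported, so let these counts decide. Exclude pigmented larvae and confirm 50 chromosomes in a sample.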